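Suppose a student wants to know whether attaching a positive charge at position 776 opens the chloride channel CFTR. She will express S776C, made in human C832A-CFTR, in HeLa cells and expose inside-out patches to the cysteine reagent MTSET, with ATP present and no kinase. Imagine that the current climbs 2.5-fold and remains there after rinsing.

**1. What would a quick conclusion get wrong?**

It would credit position 776 with the rise. C832A-CFTR itself gains two- to threefold from MTSET in excised HeLa patches, and rinsing does not undo that gain.

**2. What should she measure before interpreting it?**

She needs her own figure for the parent without S776C, since findings vary among laboratories. Keeping 1 mM ATP throughout, she should record for over three minutes, apply 50 µM MTSET to a plateau, and rinse, giving other patches vehicle. She then compares leak-subtracted after/before ratios for parent and mutant under identical treatment.

**3. A classmate asks, "Can she really trust that comparison? What if the two look alike?"**

The comparison can reveal a response that stands out from the background, but it leaves that background in place, so a small effect can be missed. If the ratios overlap, she should not call 776 responsive. Her next move is to substitute alanine or lysine there, and separately at neighbouring positions, and record without any reagent.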